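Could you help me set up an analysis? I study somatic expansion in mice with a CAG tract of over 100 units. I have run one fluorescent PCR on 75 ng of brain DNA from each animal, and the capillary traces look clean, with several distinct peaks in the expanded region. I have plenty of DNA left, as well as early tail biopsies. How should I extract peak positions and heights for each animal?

Use that spare DNA first, because your table needs independent PCRs for every animal. Expanded peaks can move and change height between reactions even at 75 ng, perhaps because only a small fraction of those 10,000 genomes amplifies. This has not been widely tested, so let a pilot guide you.

1. Amplify a few samples about eight times each and calculate the standard deviation, s, of position and height. Reinject one product to gauge instrument noise separately.
2. Run three to five PCRs per animal, or (s/d)² if that is larger, where d is your acceptable standard error.
3. Read inherited length and baseline width from the biopsies.
4. Divide each trace by its area, fit Gaussians to explain about 98%, and match them across reactions well within the peak spacing.
5. Publish means and standard deviations for position, height and area, alongside how many reactions contained each peak.
6. Flag unstable peaks. If they dominate, give the averaged distribution and expanded fraction.

Finally, confirm that peaks stay put with threefold more DNA, and check areas against known two-length mixtures, since longer alleles amplify less well.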